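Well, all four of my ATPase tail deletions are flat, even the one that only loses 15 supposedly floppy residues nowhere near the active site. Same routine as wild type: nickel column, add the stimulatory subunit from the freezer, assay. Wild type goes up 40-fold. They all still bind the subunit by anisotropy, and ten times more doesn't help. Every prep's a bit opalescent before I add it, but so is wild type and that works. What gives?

Given the opalescence, I'd first suspect aggregation from making the ATPase without its subunit. A partner can activate by covering a sticky surface. Wild type may recover because its tail recruits the subunit, while deletions may need protection as they are made, even though they still bind.

To check, coexpress each deletion and wild type with untagged subunit, run nickel and gel filtration, and assay at equal enzyme concentration with saturating subunit. Include a coexpressed Walker B mutant, since nickel eluates carry host ATPases. If activity returns, the tail is unnecessary for catalysis and probably helps assembly.

Meanwhile, spin wild type and the 15-residue deletion at 100,000 g for 20 minutes, compare supernatant and pellet on a gel, and size the supernatants. If the mutant pellets or runs in the void, try expression at 18 °C, 300 mM salt, 10% glycerol and prompt imidazole removal. If it runs as a smaller species, the tail probably supports oligomerisation, and higher enzyme concentration may rescue it. Also watch whether wild type clears when the subunit goes in while the mutants stay cloudy.

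The second possibility is that those last 15 residues are needed for activation. Assuming the deletions are nested, all four lack them, and floppy tails often become ordered in the active complex or contact a neighbouring subunit. Compare unstimulated rates after gel filtration, using enough enzyme to get well above the blank. If the mutants match wild type, the core probably works and you've lost stimulation specifically. If their basal rates are already near stimulated wild type, you've removed an autoinhibitory tail.

Less likely is a shared construct problem. Sequence the whole reading frame for a mutation inherited from the template, and if the tag is C-terminal, move it, since truncation brings it closer to the core. Run wild type alongside with the same subunit aliquot, if you haven't already.

If the coexpressed complex is well behaved but still flat, delete 5 and 10 residues, mutate conserved positions to alanine, and replace the last 15 with a flexible linker of equal length. That separates sequence from length, and you may have found your coupling element.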